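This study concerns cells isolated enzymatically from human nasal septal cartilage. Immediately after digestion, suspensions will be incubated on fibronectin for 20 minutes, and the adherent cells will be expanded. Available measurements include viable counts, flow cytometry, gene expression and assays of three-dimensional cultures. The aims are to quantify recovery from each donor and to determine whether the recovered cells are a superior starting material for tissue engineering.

Recovery will be projected as 55% of viable input, with a planning range of 35–70%. Culture area will equal the upper projection divided by seeding density. Progenitor frequency, CD49e staining and articular attachment rates will not be used, because all can greatly understate septal binding. Actual recovery will be input minus cells in the supernatant and washes, checked by microscopy because handling losses inflate it.

Every donor will contribute adherent, non-adherent and unsorted cultures, analysed at equal passage. The primary outcome will be glycosaminoglycan content after 21 days in alginate, supported by matrix staining. Surface markers, recorded before and after expansion, will be descriptive only, since culture raises CD44 and CD90 irrespective of selection. Overall growth is also likely to be similar.

Collagen expression and the multipotency of non-adherent cells are unsettled. All cultures will therefore be assayed for collagens I and II and for bone, fat and cartilage differentiation.

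Unsorted cells will remain the default unless adherent cells reproducibly make more matrix. Prior evidence is thin and varies between laboratories, so we will verify yield and function across several donors.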